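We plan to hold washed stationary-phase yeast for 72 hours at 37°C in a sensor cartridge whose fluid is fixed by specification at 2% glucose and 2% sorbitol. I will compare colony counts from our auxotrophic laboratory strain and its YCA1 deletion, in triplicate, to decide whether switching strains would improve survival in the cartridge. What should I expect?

This tests a missing component under a stimulus far above saturation, where what remains can still produce the entire effect. An interleukin-1 blocker can similarly leave a sensitive gene fully induced, probably because leftover signalling suffices. In yeast, 10 mM glucose kills about as well as your 110 mM, but reveals nearly three logs of protection from deleting YCA1.

Such masking misleads anyone asking whether the gene participates in death. You are asking which strain survives in a fluid that cannot change, so protection at another concentration cannot affect your choice.

Expect heavy losses in both strains and little or no benefit, although backgrounds may differ. Run the comparison at 2% as planned, and choose from those counts.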